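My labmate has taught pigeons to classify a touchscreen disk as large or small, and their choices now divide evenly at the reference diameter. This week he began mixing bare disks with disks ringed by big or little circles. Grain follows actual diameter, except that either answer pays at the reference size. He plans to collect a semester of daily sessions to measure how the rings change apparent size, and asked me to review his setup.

These pecks reflect both what a bird sees and what has earned grain. A ring that enlarges the disk's appearance produces mostly mistaken "large" answers. Always paying at the reference size leaves those errors elsewhere, so over a semester the bird can learn to answer "small" more readily with that ring, hiding much of the effect.

He should change the rule now, since compensation already learned will look like perception.

1. Express diameter x relative to the reference, and jointly fit Pr(large) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here Φ is the cumulative normal, λ covers lapses, S_c is noise, and D is a common response preference. The perceptual shift P_c is zero for bare disks.
2. Open each session with priors from earlier days or other birds, allowing for daily variation. After all conditions have appeared, update with every choice.
3. Deliver grain for "large" above the posterior mean of P_c and for "small" below. Omitting D keeps response preferences costly.

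The approach has little direct validation. He should try it on simulated learners with known biases, because stable estimates alone do not prove accuracy.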